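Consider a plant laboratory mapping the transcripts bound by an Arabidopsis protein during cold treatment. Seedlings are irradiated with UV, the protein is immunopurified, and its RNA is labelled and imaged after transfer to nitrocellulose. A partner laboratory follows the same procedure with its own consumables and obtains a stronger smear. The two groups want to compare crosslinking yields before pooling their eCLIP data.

Brightness alone cannot settle the comparison. Transfer enriches for crosslinked RNA, but some non-crosslinked RNA can remain, depending on the membrane product. A share just under one tenth is a reasonable expectation, with occasional values of one fifth or above. The evidence is narrow, so each laboratory should measure its own.

The decisive control is an equal mass of unirradiated seedlings. Paired samples are labelled, run together and divided between both membranes. The excision region is measured at a common unsaturated exposure, and local background is subtracted. Unirradiated signal divided by irradiated signal approximates the UV-independent fraction. Values above about 0.2 merit investigation. A control that weakens on the other product points to the membrane, while faint signal in both lanes suggests poor crosslinking or recovery.

Contamination is assessed separately, from foreign sequences in input libraries, because a cleaner membrane may be more retentive.

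Retention generally has little influence on input-normalized profiles. It is unlikely to hinder pooling if fold-enrichments, significant peaks and repetitive and abundant RNA families agree across membranes about as well as across replicates.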